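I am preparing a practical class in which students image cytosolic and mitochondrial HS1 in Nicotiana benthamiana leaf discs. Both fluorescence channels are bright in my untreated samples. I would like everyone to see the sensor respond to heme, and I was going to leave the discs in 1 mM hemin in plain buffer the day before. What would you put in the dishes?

The signal arises when heme inside cells quenches EGFP. Hemin without surfactant may change nothing, even in the cytosol, probably through poor uptake.

Instead, raise heme synthesis with 0.5–2 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, in darkness, and suppress it in separate dishes with 125–500 µM gabaculine. After 24 hours, compare EGFP/mKATE2 with mocks. Expect a fall and a rise, respectively, in cytosol, mitochondria and plastids, but little in nuclei. Labs report mixed outcomes, so rehearse all three treatments before class.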